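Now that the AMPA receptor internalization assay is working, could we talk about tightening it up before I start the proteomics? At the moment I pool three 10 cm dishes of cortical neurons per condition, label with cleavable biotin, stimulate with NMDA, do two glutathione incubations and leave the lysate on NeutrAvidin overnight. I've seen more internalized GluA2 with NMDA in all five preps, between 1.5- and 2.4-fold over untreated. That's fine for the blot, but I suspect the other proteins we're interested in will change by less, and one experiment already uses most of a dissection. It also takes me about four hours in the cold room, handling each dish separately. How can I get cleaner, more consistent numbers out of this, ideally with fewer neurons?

I'd move to 6-well plates and process control and NMDA wells together on a metal block on ice. Four hours of dish-by-dish handling is probably your biggest avoidable source of variation, and it stresses the neurons.

- Find your minimum input first by capturing a half, quarter and eighth of your usual lysate. Pilot this by MS, where 100 to 200 µg is a reasonable starting point.
- Standardize the warm step with prewarmed medium, a 37°C block and an ice-cold stop, keeping calcium and magnesium in the washes.
- Make the biotin and glutathione fresh, check the strip is about pH 8.6, and quench with iodoacetamide before lysis.
- Try one to two hours on magnetic streptavidin beads, followed by SDS, high-salt and urea washes to lower background. Elute with DTT and clean up by SP3 to limit losses.
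- Include unstripped surface and stripped zero-minute wells in every prep, plus a no-biotin control in the pilot. Leftover surface biotin compresses fold changes and varies between labs, so compare yours with untreated uptake. If it's a sizable share, try masking it on intact neurons with free streptavidin (25 to 50 µg/mL, 30 minutes, cold), washing thoroughly before lysis. Check that background falls while uptake survives, and subtract an identically processed zero peptide by peptide.

Freeze the lysates, capture them in one batch, and run DIA in randomized order. Analyze NMDA versus control paired by dissection, at a fixed culture age. For small changes, six modest independent preps will generally beat three large ones.

Before committing, split one lysate into three pulldowns. If they disagree, work on capture and readout. If they agree, concentrate on cultures and stimulation.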